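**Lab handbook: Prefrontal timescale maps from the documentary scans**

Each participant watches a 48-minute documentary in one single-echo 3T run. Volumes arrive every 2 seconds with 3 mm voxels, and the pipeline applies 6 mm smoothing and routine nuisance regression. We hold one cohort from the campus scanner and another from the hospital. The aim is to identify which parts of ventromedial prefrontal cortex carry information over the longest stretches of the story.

Most people first rank voxels by autocorrelation decay, assuming that dropout can only shorten it. Near the sinuses, however, poor signal can behave like slow noise and push the worst voxels to the top.

1. Divide each voxel's mean before denoising by its temporal standard deviation. This gives temporal signal-to-noise ratio (tSNR), our measure of quality.
2. Fit A(t) = a·exp(−bt) + c to about 100 seconds of autocorrelation. Use ln[a/(0.1 − c)]/b as decay time, flagging c ≥ 0.1 because those curves never reach 0.1.
3. Plot decay against tSNR, because labs disagree about the relationship. Be prepared for a negative slope explaining about half the variance.
4. Regress decay on tSNR separately for each cohort, then correlate the campus and hospital residual maps. This is the essential step, since raw maps could agree through shared dropout alone.
5. Compare with visual cortex, matching voxels on tSNR. Emphasize the ordering, since prefrontal values can vary twofold between acquisitions.
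6. Describe surviving structure as reproducible without declaring it neural, because anatomical artifacts also repeat.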